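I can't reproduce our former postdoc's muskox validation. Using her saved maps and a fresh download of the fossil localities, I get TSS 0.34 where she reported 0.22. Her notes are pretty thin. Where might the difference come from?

The fresh download is my first suspect, since databases gain records and revise dates and coordinates. With her maps fixed, the difference has to lie in the test data or the scoring.

1. The fossils may differ. Look for her original file, or compare your record count with hers and restrict yours to entries added before her analysis. Check whether she dropped poor dates or kept one record per cell and time slice.

2. You may be using different thresholds. Maximising TSS on the fossils usually scores higher than carrying over a training cutoff. Sweep the threshold and see whether a standard choice, such as the tenth percentile of training presences, gives 0.22.

3. The absences may differ. Random background over a wide area usually scores higher than fossil sites without muskox. Try both, repeating random draws about 100 times to see whether chance covers the gap. A longer shot is that she dropped species-poor sites, which can lower TSS if they were mostly easy absences in unsuitable cells. Rescore with a few minimum species counts to check.

4. Fossils may be assigned to different maps. Check calibrated versus raw radiocarbon ages, and how NA cells were handled.

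If she reported sensitivity and specificity, compare those first. A change in sensitivity alone suggests the fossils, specificity alone suggests the absences, and opposite shifts suggest the threshold or possibly a site filter.

Ask her for the script and input file too. If nothing reproduces 0.22, report your value with its download date and settings, and note the discrepancy.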